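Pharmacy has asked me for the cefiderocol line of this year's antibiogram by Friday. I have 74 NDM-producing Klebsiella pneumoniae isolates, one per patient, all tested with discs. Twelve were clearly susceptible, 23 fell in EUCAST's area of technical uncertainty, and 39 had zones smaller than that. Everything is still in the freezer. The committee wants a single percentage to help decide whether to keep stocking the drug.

I need MICs on 62 isolates, including the 39 that look plainly resistant. With NDM producers, cefiderocol discs can falsely indicate resistance well below the uncertain band, so resolving just the 23 could badly understate susceptibility. I'll run microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth, count those at 2 mg/L or less after checking the current breakpoint, add the twelve, and divide by 74. Most could change category, though the evidence is narrow and only my own retesting will tell. Until then, pharmacy gets 16% marked as a provisional lower estimate.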